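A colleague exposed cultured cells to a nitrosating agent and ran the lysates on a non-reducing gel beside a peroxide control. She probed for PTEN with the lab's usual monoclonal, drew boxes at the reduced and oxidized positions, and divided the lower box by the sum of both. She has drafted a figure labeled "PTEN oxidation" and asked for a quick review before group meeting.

The calculation assumes equal detection of both forms, which peroxide cannot establish for another oxidant. After S-nitrosocysteine, oxidized PTEN can largely escape a monoclonal, so her figure may understate the response. That behavior rests on one antibody in one cell type and needs checking here.

She should normalize the reduced band to total-protein stain and replot it as 100 × (1 − treated/untreated). She should also incubate portions of each lysate with vehicle, DTT or validated ascorbate. Signal that DTT brings back indicates reversible oxidation, and failure of ascorbate to do likewise favors a disulfide.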